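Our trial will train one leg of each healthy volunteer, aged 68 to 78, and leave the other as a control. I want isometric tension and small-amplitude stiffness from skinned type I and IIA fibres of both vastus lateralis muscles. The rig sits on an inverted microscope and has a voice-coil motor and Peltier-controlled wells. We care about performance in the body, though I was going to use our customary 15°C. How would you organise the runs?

Make the comparison at 37°C, since a difference between legs at 15°C need not be the same in warm muscle. With fixed ends, a cool first activation and tiny length changes, these fibres withstand roughly three minutes of maximal isometric activation at body temperature. Expect about 95% to be usable.

1. Make activating solution containing 20 mM BES, 5 mM EGTA, 5 mM ATP, 5 mM phosphate, 15 mM creatine phosphate, creatine kinase, 1 mM dithiothreitol and 1 mM free magnesium. Adjust it to pCa 4.5, pH 7.0 and ionic strength 175 mEq.
2. Fix each fibre with glutaraldehyde at two points 1–2 mm apart, and attach the clips there. Mount it at a sarcomere length of 2.65 µm.
3. With the wells at 15°C, pre-activate for 30 seconds in 0.5 mM EGTA at pCa 8. Activate, relax and reset the length.
4. Bring the wells to 37°C over 1–2 minutes and re-zero force. Pre-activate, activate and record plateau tension.
5. Drive the motor at 0.05% of fibre length across 3–200 Hz. Allow up to four sweeps of about 40 seconds, reading tension before and after each.
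6. Reject fibres that lose more than 10% of their initial tension in that solution or give poor curve fits. Identify myosin type by SDS-PAGE.

Simply turning up the temperature on another routine is a poor substitute, because IIA fibres can deteriorate when warm under other protocols. Secure ends and small movements may protect them by limiting mechanical damage, although the short heat exposure, the solution or the operator's skill could count for more. Keeping every step preserves whichever part of the procedure helps.

Run both legs through this whole sequence at 37°C, and allow one or two spare fibres for every 20 you need of each type.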